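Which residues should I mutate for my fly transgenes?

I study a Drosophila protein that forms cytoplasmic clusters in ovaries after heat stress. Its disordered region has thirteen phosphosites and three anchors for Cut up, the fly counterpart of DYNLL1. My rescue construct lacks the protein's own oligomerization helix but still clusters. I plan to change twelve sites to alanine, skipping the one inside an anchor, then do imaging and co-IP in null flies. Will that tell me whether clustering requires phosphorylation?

Best answer: Leave the full binding footprint around all three anchors unchanged in your main transgene. Light chains of this family bind a strand about eight residues long, most of it ahead of the anchor. With DYNLL1, swapping a serine five positions upstream for alanine can be enough to reduce binding, and the effect adds to a defect in a neighbouring motif. Since your construct has no helix to fall back on, your mutant could stop clustering for reasons unrelated to phosphate.

Start by annotating the protein. Use a structure if there is one. Otherwise, block out each anchor, five or more residues before its first position, and a few after its last. When in doubt, block it out.

Put alanines at the remaining sites only. Don't try to get around this with a gentler substitution or by changing the adjacent residue that the kinase reads, as Cut up may be sensitive to either.

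Next, make separate transgenes for the blocked-out sites, one at a time and in combination. When you test motif two, the flanks of motifs one and three should be wild type.

Run imaging and quantitative co-IP on every line, including your parent construct and one with all anchors disabled. Score clusters without the helix, because normal clustering with it present would not clear a substitution. Watch for weaker bands as well as missing ones.

Do the co-IP with and without heat stress, confirming that stress activates the kinase. If binding stays level, suspect that a weak mutant has an altered contact surface. This reasoning rests on indirect evidence from one mammalian protein pair, so test your own by comparing Cut up binding to unphosphorylated wild-type and mutant fragments.

If the main transgene clusters, its missing sites aren't needed for clustering, but you haven't tested those it retains. Any line that loses both binding and clusters needs more evidence before you call it a phosphorylation effect.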